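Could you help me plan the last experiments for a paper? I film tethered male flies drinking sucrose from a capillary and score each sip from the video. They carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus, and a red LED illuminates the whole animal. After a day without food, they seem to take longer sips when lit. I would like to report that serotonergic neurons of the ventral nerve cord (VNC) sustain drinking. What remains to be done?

Start by dissecting brains. This combination can leave expression in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons, and your LED reaches them too. The SEL cells lie where sugar-responsive neurons do, so they might affect drinking, although position alone cannot establish their identity. Tethering does nothing to exclude them.

1. Stain your filmed genotype for mVenus and serotonin, and count labeled SEL and PLP cells in several animals.
2. Film full Trh-Gal4 and brain-restricted tsh-Gal80 flies alongside yours, both fed and starved. Trigger light on capillary contact, titrate it, and include unlit siblings and illuminated genetic controls.
3. Estimate effects on sip duration and inter-sip intervals separately. Even opposite effects between genotypes cannot locate the source, since a few brain cells can oppose the larger population.
4. Activate SEL cells selectively, or eliminate the remaining brain expression and film again.

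For now, attribute any lengthening to the VNC, SEL and PLP cells together. Your proposed claim requires longer sips in animals whose brains verifiably lack expression.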